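A ceiling high enough for Drosophila to walk under can still change their locomotion, and change it unequally between the sexes. In groups filmed from above, flies under a 2 mm ceiling walk less straight and spend more time moving in the centre than flies under 3 mm. Relative to normal variation, locomotion shifts roughly one and a half times as much in females as in males. Lowering the lid to limit overlaps and identity swaps can therefore alter a measured sex difference, even in identical arenas.

Females may be more restricted because they are bigger, but the sexes may instead respond differently regardless of size. Do not rely on matching body sizes to remove the problem.

Use 3 mm of internal height rather than 2 mm for both sexes, and handle swaps in the analysis. Keep one sex, genotype and treatment per arena, average each metric over its flies, and treat each video as one observation. These averages largely tolerate uncorrected swaps, but you lose individual results. Spot-check metrics that depend on who meets whom.

Report the edge and centre separately, placing the boundary 3 mm from the wall in a 37 mm circular arena. Whole-arena averages can hide changes in males' central moving time and spacing.

If you need a lid below 3 mm, film each sex at both heights in three independent runs, matching other conditions and calibrating each scale. Hand-correct a few videos per height to check for tracking errors. Compare straightness, central moving time and your main metric in raw units. If behaviour or the sex gap changes, use 3 mm; this does not reveal the cause. If confidence intervals exclude important changes, keep your height, although both heights could distort behaviour. If they are wide, add videos.

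The effect is established for 2 mm against 3 mm in young, mated w1118 flies, in single-sex groups of six in 37 mm arenas. Social behaviour shifts about equally in both sexes overall, although particular measures can differ. Do not assume that 2.5 mm is harmless, that other strains are unaffected, or that 3 mm is free of distortion.

A low lid is still right for counting or photographing flies, or for replicating work done at 2 mm. Following individuals or mixed groups, as in courtship, still requires preventing and correcting swaps. For comparing the sexes in single-sex groups, choose 3 mm and average by video.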